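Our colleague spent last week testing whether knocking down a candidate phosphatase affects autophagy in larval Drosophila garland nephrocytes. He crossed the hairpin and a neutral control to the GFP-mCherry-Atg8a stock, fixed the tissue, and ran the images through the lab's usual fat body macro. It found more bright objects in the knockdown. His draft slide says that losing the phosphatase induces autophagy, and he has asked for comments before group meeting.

Review: The slide may have the direction backwards. In garland cells, active autophagy seems to clear the reporter so fast that the large vesicles familiar from fat body are missing. When the pathway stalls, reporter accumulates, and a macro can find more objects simply because the cell is brighter. Switching to the red channel will not help, as its patchy signal may reflect aggregates of cleaved mCherry.

He should quantify whole-cell GFP and treat loss of signal as a gain in autophagy.

First, he should confirm that the crosses share a driver, rearing temperature and UAS transgene count. He should then repeat them alongside Tor RNAi and Atg5 RNAi, adding Tsc1 RNAi if he wants a second, indirect block. These controls should define a single acquisition setup in which dim cells exceed background and bright cells remain unsaturated.

Next, he should draw around each cell at a comparable plane and measure its background-corrected mean GFP, with spot detection turned off. Each larva gets one average from a uniform selection, such as the three brightest representative cells. Dividing that average by the mean of the neutral control larvae gives relative GFP. The statistical comparison uses larvae, with five to ten per genotype as a starting point to refine from his controls.

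The evidence behind this approach is slim, particularly for Atg5, and other groups' experience varies. He must see for himself that Tor falls below one and that Atg5 and Tsc1 rise above it.

If they do, and the phosphatase knockdown also exceeds one, the slide should say "consistent with reduced autophagy." Before publishing, he should examine cell size, check that plain GFP under this driver is unaffected, and assess autophagic vesicles by electron microscopy. The macro remains suitable for fat body.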